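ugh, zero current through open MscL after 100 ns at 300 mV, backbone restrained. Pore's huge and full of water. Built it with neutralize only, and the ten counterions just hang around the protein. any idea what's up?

You need salt. Neutralizing only adds enough ions to cancel the protein's charge, so those ten stay near it and your bath is essentially pure water.

Add 200 mM KCl on top of the counterions (about 36 pairs per 10,000 waters), or match your recording solution. Equilibrate for 10 to 20 ns, then rerun with the same restraints and voltage. Open MscL is around 3 nS, so expect roughly five crossings per nanosecond, counting both species. You'll know within 10 ns.

If it's still silent, check that the field is along the membrane normal and equals the voltage divided by the full box height, which is 0.03 V/nm for a 10 nm box.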